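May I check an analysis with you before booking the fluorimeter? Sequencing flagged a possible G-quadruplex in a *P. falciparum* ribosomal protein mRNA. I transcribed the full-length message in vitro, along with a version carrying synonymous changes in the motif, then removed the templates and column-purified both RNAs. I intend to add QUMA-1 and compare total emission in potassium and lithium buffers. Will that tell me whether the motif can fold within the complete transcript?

The usual approach is to attribute all QUMA-1 emission above background to RNA, and its weakness is that DNA can contribute when present. This appears to matter in fixed *P. falciparum*, where much staining is nuclear and DNase-sensitive. Your cuvettes, however, will hold purified transcripts whose templates have been removed. There is no competing DNA, so total emission is the right readout and you can proceed without a nuclease comparison.

Start by confirming that both transcripts are intact on a denaturing gel, then bring them to equal molar concentrations. Split each between 150 mM potassium and 150 mM lithium buffers that are otherwise identical. Give all four samples the same brief heating and slow cooling.

Add an equal amount of dye to each, and prepare a blank containing dye without RNA for each salt. Let everything equilibrate for the same time, then record emission with unchanged excitation, slit widths and temperature. Subtract the appropriate blank from each reading. Repeat with independently prepared RNA so that you can judge the variation.

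For each transcript, subtract the corrected lithium value from the corrected potassium value. If that increase is reproducibly larger for the wild type than for the altered version, you have evidence that your motif forms a quadruplex within the full message. The altered version may retain some response, because a long RNA can contain other sites that bind the dye. If the two respond equally, the assay has not tied folding to your motif.

Describe a positive result as showing that the motif can fold under these conditions. How much of the message is folded inside a living parasite remains a separate question.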